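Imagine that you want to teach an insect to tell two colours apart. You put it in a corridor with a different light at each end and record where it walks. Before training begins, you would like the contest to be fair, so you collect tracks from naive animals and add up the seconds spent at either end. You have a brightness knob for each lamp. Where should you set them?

Time spent in a place depends on two things, how many animals go there and how long they remain. Leave switching aside, and you can simply multiply them.

Now suppose one light is good at keeping its visitors. To even out the seconds, you turn it down, and you keep going until it has fewer visitors. Your totals agree, and they may agree again tomorrow, yet most animals now head the other way first. For honey bees, the light that keeps them is UV. You might bet on it winning the first choice, given its reputation. After a time match, expect only about a third to start there.

So begin by asking what your experiment will score, first entry or time, and for how long. Calibrate on exactly that. With time-matched lamps, a shorter test should favour the early leader and a longer one the light that retains animals.

Next, show each lamp by itself and count the share of visitors that leave. If the shares differ, expect trouble.

Then show them together at several brightness ratios. Work out the fraction going to A first, and also time in A minus time in B, divided by their sum. Fit both against the logarithm of the ratio. Your setting is where the first reaches one half, if you score entries, or where the second reaches zero, if you score time.

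Try that setting on new animals, and insist that the confidence interval fall inside limits you chose beforehand. Look separately at first choices and at occupancy second by second. Do the curves part and then cross? Then two biases are cancelling, and the knob probably cannot remove both. Pick other colours, or compare trained animals with what controls actually do. Those controls must see the same lights for just as long, since exposure alone can reduce preference.

Our evidence is narrow, coming from confined, dark-adapted bees. The retention account is plausible but unproven, and balancing first entries remains untested, so draw those curves for your own animals.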